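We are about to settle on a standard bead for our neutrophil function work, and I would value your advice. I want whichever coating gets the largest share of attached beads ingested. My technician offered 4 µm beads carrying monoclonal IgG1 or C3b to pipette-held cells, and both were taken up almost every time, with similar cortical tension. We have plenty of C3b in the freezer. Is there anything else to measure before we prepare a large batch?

Those observations tell you about the mechanics of engulfment, but they cannot choose your bead. A tie on the pipette is compatible with C3b performing clearly worse when cells catch beads for themselves. The reason is uncertain, although prolonged, firm contact may help a weak signal along.

Make a small batch first and test it in free suspension. Attach an Atto647 oligonucleotide covalently, then apply each opsonin over a matched range of densities, including zero, so that you can compare below the plateau. Give the cells about ten beads each and shake for 20 minutes at 37°C in serum-free medium.

Next, put the tubes on ice and halve them. One half gets the complementary BlackBerry Quencher strand at a final 1 µM, and its partner gets buffer. Wait ten minutes, fix, and acquire cells and loose beads together by flow cytometry.

Divide quenched by unquenched mean fluorescence, after subtracting background, for all neutrophils (Q/U) and for loose beads (r). Your ingested share is (Q/U − r)/(1 − r), if uptake leaves the dye unaltered. Choose the coating that scores higher within donors, and check by confocal microscopy that protected beads are inside.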